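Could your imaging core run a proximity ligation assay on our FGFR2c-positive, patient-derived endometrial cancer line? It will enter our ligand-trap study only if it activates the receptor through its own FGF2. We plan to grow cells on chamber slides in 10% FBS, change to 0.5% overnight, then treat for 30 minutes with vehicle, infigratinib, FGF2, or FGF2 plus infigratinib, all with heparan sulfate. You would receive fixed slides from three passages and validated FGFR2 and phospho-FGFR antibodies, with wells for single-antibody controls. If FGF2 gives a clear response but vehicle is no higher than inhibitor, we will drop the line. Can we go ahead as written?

Your decision rests on a negative result, so I want to be sure a line that does stimulate itself would score positive. A clear FGF2 response would show that the receptor, antibodies and ligation chemistry work. Heparan sulfate supplies the cofactor, and the FGF2 plus infigratinib wells will show whether the inhibitor acts. Thirty minutes should ordinarily be enough for receptor phosphorylation to fall.

None of that shows that the cells are still supplying their own FGF2 when you fix them. Overnight low serum is meant to quiet background signaling, but here the background is what you want to measure. FGF2 expression can depend on serum and growth state, and the protein leaves cells by an unconventional route, often in small amounts. Starvation could therefore turn down a real loop while leaving the receptor fully responsive to added ligand, though results differ between labs, and some FGF loops in other cell types persist without serum. Replacing the medium at treatment could weaken it further, although FGF2 bound to cells and matrix should partly remain. The outcome would be exactly your pattern for dropping the line, and three passages would simply reproduce it. I can't say this will happen in your cells, but it is plausible enough to make that rule unsafe.

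Keeping serum raises the opposite difficulty, since serum factors might activate the receptor. Infigratinib cannot distinguish that, another FGF or ligand-independent activity from the FGF2 dependence your study requires.

I would go ahead with two changes. Add vehicle and infigratinib wells kept in 10% FBS, dosing directly into the medium the cells have conditioned. Then include an overnight FGF2-neutralizing antibody treatment, against its isotype control, in both serum conditions. Serum usually contains little FGF2, so a fall with neutralization would favor the cells' own supply. Drop the line only if neither condition shows basal activation that depends on FGF2.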